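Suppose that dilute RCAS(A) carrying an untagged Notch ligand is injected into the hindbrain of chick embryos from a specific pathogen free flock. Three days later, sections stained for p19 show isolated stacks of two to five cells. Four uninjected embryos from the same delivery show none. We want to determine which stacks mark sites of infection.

A cell stains if it makes Gag from either RCAS or an endogenous provirus. Endogenous expression is common, forms similar stacks and varies between flockmates. If a fraction p of embryos has it, n controls are all blank with probability (1−p)^n, about 20% for four at one-third prevalence. Blank controls thus leave both sources possible. We need a marker that separates them, and envelope does, since the vector is subgroup A and the endogenous loci are E. Therefore, count only stacks labelled by a locally validated anti-A antiserum or subgroup A-specific gp85 in situ probe.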